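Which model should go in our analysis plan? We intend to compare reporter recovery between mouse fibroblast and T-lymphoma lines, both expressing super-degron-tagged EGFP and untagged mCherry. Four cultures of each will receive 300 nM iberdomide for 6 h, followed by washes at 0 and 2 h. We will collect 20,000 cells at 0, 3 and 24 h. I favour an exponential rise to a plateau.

Such a model assumes that the perturbation ends cleanly and the response then moves in one direction. After a dose well above saturation, neither is assured, possibly because washing leaves an active remnant. Widely spaced samples can conceal the failure.

Your 300 nM lies in the range where tagged EGFP goes up at 3 h and back down by 6 h, and the second wash is not known to help. With nothing between 3 and 24 h, you could obtain a tidy rate constant for the wrong curve, and mistake differences in continuing degradation for differences in resynthesis.

Fix the dose before choosing the model. At 10 nM, depletion is almost as rapid, and about 70% of baseline returns within 3 h and persists next day. Pilot 1, 3, 10 and 30 nM in both lines, adding a 6 h sample, plus samples before 3 h for the rate. Calculate (EGFP − background)/mCherry from geometric means and divide by washed vehicle. Fit a rising curve only where the 6 and 24 h values hold, and let its plateau fall below 100%.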